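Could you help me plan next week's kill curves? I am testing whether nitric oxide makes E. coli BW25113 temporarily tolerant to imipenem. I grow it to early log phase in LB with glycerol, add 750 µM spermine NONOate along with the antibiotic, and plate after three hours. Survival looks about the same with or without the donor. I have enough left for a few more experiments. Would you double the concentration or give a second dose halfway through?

Stay at 750 µM and spend the remaining donor on a comparison of media. That dose can do almost nothing in LB with glycerol yet leave most cells alive in minimal glucose. The likely reason is that imipenem needs an energized membrane to kill, and rich broth offers ways to sustain proton motive force after NO inhibits the terminal oxidases. Extra donor in LB would leave those routes available.

First, grow BW25113 separately in your LB and in minimal salts with 0.4% glucose. Treat each in its own medium, in log phase, at equal density and aeration.

Second, split each culture six ways: nothing, donor, imipenem, donor with imipenem, CCCP, and CCCP with imipenem. CCCP is an uncoupler and serves as your positive control, since roughly 50 µM protects even in LB. Adjust it or the donor if counts drop without antibiotic.

Third, plate at zero and three hours, and track optical density. Survival is the final count divided by the starting count. Protection is log10(survival with donor and drug / survival with drug only). Make sure imipenem by itself kills thoroughly in each medium.

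Fourth, sample after about 15 minutes with NO and add 1 µM DiSC3(5). Use amino acid buffer for LB cells and glucose buffer for minimal cells, each with untreated and depolarized references. More fluorescence means less membrane potential. Pay attention to how large the increase is, as a modest one may not protect.

Finally, read the assays together. Greater depolarization and survival in glucose support medium-dependent tolerance. Rescue by CCCP only suggests that NO lowered the force too little, and that is the time to revisit dose, decay and detoxification. Death despite strong, persistent depolarization argues against the mechanism.

Specify the medium when you write this up. The membrane explanation comes from sparse Salmonella data, with a dye that reports only electrical potential, and growth arrest and differing NO exposure remain possible contributors.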